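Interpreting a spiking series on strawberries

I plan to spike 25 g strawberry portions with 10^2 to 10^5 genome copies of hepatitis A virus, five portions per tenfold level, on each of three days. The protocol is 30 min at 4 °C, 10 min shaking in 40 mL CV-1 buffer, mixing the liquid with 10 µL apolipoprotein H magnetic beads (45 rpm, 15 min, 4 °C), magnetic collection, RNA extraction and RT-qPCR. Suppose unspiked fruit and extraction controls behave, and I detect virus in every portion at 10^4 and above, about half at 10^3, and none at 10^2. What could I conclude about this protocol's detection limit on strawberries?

The buffer washes virus off the fruit, and apolipoprotein H on the beads binds it so that a magnet can concentrate it for extraction. A small bead dose mixed briefly in 40 mL may well leave some virus behind. However, you spike before any of these steps, so incomplete capture is already included in the detection limit you measure. Any misses it causes are part of the protocol's real performance.

You could conclude that the 50% detection limit is about 10^3 genome copies per 25 g, or roughly 40 copies per gram. The lowest tested level detected consistently is 10^4 copies per portion, or 400 per gram, with 15 of 15 positive across three days. The 95% detection limit probably lies between 10^3 and 10^4 copies per portion.

Report the positive counts at each level and fit a probability-of-detection curve with confidence intervals. If you need a tighter 95% estimate, add levels near 2,000 and 5,000 copies per portion.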